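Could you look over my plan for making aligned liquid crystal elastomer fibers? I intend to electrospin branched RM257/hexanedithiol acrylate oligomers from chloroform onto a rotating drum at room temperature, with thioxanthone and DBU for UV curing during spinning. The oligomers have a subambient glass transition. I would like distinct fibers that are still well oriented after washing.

The room-temperature drum is what I would change. Although keeping soft fibers cool seems protective, this formulation gives better fiber definition and mesogen alignment on an infrared-warmed collector. Bring the drum surface to about 50 °C with a lamp, and spin the same solution with and without it, changing nothing else. Wash both mats in dichloromethane, then judge shape by electron microscopy and alignment by polarized microscopy, since either can fail alone. Lower the temperature if the heated mat is worse, and otherwise keep the lamp on.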